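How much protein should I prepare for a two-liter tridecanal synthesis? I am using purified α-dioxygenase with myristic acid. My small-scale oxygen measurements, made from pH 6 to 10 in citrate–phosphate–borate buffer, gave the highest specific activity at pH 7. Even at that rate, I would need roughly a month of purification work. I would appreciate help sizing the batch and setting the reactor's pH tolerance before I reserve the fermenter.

Rates like yours arise from enzyme exposed to pH and every buffer component at once. One of yours is phosphate, in which α-dioxygenases can be much slower. A mixture may understate activity severalfold and narrow the apparent working range, making both your protein estimate and your pH tolerance wrong.

Remeasure before booking. Use 0.1 M acetate for pH 6, 0.1 M Tris–HCl for 7–9 and 0.1 M glycine–NaOH for 9–10, avoiding PIPES, HEPES and MOPS. Hold conditions at 25 °C, 2 mM substrate and 1% (v/v) Triton X-100, and confirm that pH stays put. Compare Tris directly with your mixture at pH 7 and with glycine at pH 9. Few of these enzymes have been characterized, so any gain needs demonstrating with yours.

Choose the best buffer and set the tolerance within its plateau. The minimum enzyme in milligrams is the target product in micromoles divided by the product of specific activity, in µmol/min/mg, and time in minutes. Check that loading in a small aerated batch, since oxygen supply and enzyme decay can limit conversion.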